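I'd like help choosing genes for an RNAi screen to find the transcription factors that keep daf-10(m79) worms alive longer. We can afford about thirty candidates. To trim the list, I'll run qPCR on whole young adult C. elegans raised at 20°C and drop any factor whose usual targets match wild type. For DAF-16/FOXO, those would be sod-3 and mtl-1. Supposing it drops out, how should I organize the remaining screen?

Trimming candidates by target expression is the usual shortcut, but here it would discard a factor needed for most of the lifespan gain. Young adult daf-10(m79) worms at 20°C show no whole-animal rise in sod-3 or mtl-1 mRNA despite that need for DAF-16. Your screen would start from a false premise.

1. Restore DAF-16 to the list, and cross the null allele daf-16(mu86) into your mutant.
2. Measure lifespan side by side in wild type, both single mutants and the double, on the control bacteria you will use for screening.
3. Divide the mean lifespan of daf-10 by that of wild type, and the double's by that of the null. A second ratio closer to 1 shows dependence on DAF-16. Whatever extension remains is the independent part.
4. Retest each hit in all four strains to see which part it affects.

Whether DAF-16 becomes more active in this mutant is unsettled, since its basal activity might suffice, so don't restrict the candidates to its activators. Build the screen around a largely DAF-16-dependent phenotype.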